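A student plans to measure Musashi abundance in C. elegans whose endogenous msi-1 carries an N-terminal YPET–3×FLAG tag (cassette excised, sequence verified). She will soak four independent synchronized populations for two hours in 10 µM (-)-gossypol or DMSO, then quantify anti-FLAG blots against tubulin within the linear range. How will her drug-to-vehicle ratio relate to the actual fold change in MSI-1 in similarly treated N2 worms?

Her ratio compares tagged protein with tagged protein, so any constant effect of the tag on expression, extraction, transfer or antibody detection divides out. What could remain is an effect of the tag on the response to gossypol.

The main possibility is that the fusion alters Musashi's function or turnover. That would not necessarily cancel, since a stabilised protein would change less over two hours, and one that bound RNA poorly might lose feedback regulation. However, the RNA-binding domains that gossypol targets are intact, and the excised knock-in retains the native promoter and 3′ UTR. A terminal fluorescent protein also usually follows its partner's degradation. To mislead her, the tag would need to change drug binding or half-life substantially, and nothing here suggests that it does. She should quantify the full-length band so that any free YPET–FLAG fragment is excluded.

The other term that must cancel is tubulin. Gossypol has other targets, but a blot of whole-worm SDS lysate measures total tubulin regardless of its assembly state. That large, long-lived pool is unlikely to shift appreciably in two hours.

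Her drug-to-vehicle ratio should therefore approximate the fold change in similarly treated N2, within blot precision and with no correction factor. It may well be near one, because gossypol can inhibit RNA binding without changing Musashi abundance, so an unchanged band would not mean that the drug had failed.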